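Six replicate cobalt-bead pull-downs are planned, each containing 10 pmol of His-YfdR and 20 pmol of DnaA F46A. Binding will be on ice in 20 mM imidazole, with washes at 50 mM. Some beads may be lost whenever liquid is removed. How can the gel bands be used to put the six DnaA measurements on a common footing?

Let f be the fraction of beads surviving the washes. Recovered bait is B = fb and recovered prey is P = fp, where b and p are the recoveries without bead loss. Thus P/B = p/b, and f cancels.

This ratio causes trouble when prey changes b, as wild-type DnaA does by increasing YfdR recovery. These tubes contain only F46A, which gives no increase under these conditions. The YfdR band therefore tracks bead loss. Divide DnaA by recovered YfdR in each lane and average the six ratios.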